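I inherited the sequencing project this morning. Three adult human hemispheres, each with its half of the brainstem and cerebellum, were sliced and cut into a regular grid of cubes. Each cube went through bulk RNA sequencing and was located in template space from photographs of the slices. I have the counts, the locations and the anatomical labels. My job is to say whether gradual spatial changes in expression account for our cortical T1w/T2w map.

I could use the labels to drop everything outside cortex, but that would leave me estimating directions from comparatively uniform tissue. Sequencing a grid doesn't change that biology. Partial least squares (PLS) against location rewards covariance with position, so the very different deep and hindbrain cubes can help orient the axes. They stay in.

I'll log-transform library-normalized counts and correct for donor across all cubes together. Centering by structure would destroy the contrasts I'm keeping. Then I'll predict standardized (|x|, y, z) from centered expression X, choosing the component count by cross-validation and checking on a withheld donor. After a full refit, the rotation matrix R gives me scores T = XR.

The labels come in only afterward. I'll interpolate cortical scores to the surface, parcel them exactly like T1w/T2w, and regress that map on them together, with spin tests and a position-only baseline.

I can't assume a gain, since it has little independent confirmation. I'll rerun with cortical cubes alone and bootstrap the change in R².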